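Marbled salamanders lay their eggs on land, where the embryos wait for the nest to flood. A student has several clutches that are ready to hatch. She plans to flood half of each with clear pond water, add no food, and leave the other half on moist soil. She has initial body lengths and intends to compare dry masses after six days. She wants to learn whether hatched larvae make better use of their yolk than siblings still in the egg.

**1. What would be wrong with concluding that heavier hatchlings use yolk more efficiently?**

That conclusion could count food as yolk. Clear pond water may hold tiny animals, microbes and debris, all out of reach of an embryo. Supposedly fasting larvae can fill their guts and pass feces within two days. What they digest builds tissue, and what remains inside them adds dry mass. They may also be using yolk faster, and final weight cannot separate these effects.

**2. What should she do instead?**

Above all, she should inspect the guts of both groups before interpreting any weights.

She should sample each clutch at flooding, then take both groups at matching ages, including several times in the first two days, since yolk can vanish quickly. She should photograph every animal from beneath under a dissecting microscope, opening opaque bellies. Yolk, foreign contents and feces each get their own score, with the unhatched siblings serving as the reference.

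These scores show when ingestion starts. Using only earlier samples, she should calculate efficiency for each clutch and treatment as dry tissue gained divided by dry yolk lost. Gut contents belong in neither mass, and she must take care because yolk can lie among the gut loops.

If that window is too brief, she can try rinsing the larvae, filtering the water and replacing containers often, then examine the guts again.

**3. What may she conclude if the hatchlings do grow larger?**

It depends on which comes first. An advantage that precedes any foreign material can be examined with her yolk budget. If it appears only afterward, or the guts cannot be inspected, she should report greater growth in water and name both yolk use and incidental feeding as possible causes. Emptying the guts would not undo tissue built from food. Nor would full guts prove that feeding caused the difference. The evidence behind these precautions is qualitative and comes from frogs, so her dissections must establish whether these salamanders eat at all.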